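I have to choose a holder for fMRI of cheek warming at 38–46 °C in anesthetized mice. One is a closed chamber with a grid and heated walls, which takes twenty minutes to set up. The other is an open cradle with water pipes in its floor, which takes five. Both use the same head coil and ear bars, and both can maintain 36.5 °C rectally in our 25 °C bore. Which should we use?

Image quality would normally decide this, but the coil and head fixation are identical. The holders differ in how they reach the same core temperature, one by reducing heat loss and the other by replacing it locally. Local replacement always requires a contact warmer than the core, and the excess grows with the loss and with the narrowness of the contact.

On the cradle, that contact would be the mouse's underside. I could be studying mild warmth on the cheek against a background of noxious heat on the belly. Any inhibition from the belly would make the cheek seem less sensitive, though that effect hasn't been shown with fMRI.

I'll take the chamber. A conventional floor can reach 44–47 °C at the skin while leaving the back near 35 °C, whereas air near 36 °C keeps both close to core. I'll set it there and use probes calibrated in the magnet to verify that belly, back and rectum stay within about 0.5 °C of target. Should we ever need the cradle, I'll measure directly over its pipes and treat about 39 °C as the limit.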